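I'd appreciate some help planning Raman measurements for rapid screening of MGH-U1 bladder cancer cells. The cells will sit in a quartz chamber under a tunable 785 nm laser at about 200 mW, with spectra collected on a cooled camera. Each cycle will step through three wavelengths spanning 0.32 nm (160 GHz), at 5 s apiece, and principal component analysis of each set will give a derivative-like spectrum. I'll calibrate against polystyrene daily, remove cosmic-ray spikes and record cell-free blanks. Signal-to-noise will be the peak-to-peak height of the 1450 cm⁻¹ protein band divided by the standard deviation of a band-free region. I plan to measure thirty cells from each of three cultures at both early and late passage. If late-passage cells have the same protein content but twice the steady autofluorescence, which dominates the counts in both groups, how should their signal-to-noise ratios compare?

Modulation removes the steady fluorescence baseline but leaves its shot noise, which grows as the square root of the counts. Equal protein content should give about the same differential signal, so the comparison turns on noise.

The quartz and medium contribute background, and the camera adds read and dark noise. These would have to rival the fluorescence noise to pull the ratio towards one, which is unlikely when autofluorescence dominates and the camera is cooled. The laser can also warm or bleach cells, letting drift enter the principal component, but absorption at 785 nm is weak and the fluorescence is stated to be steady.

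Three wavelength steps might seem too coarse to follow the band. However, the span is only 5.2 cm⁻¹ across a band roughly 30 cm⁻¹ wide, so the change is nearly linear and three points capture it. Finer sampling in the same total time adds no photons, and any sampling penalty would apply to both groups.

Late-passage cells should therefore show about 1/√2, or 0.71 times, the early-passage signal-to-noise ratio, a fall of roughly 30%. Doubling their exposure to about 10 s per wavelength should restore parity.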